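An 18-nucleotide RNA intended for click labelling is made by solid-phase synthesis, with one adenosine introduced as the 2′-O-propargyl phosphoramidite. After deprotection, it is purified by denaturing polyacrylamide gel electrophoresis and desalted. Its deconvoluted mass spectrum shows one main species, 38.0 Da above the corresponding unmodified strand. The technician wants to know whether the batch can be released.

Question 1. What shift should the technician expect?

Replacing one hydrogen with a propargyl group adds three carbons and two hydrogens overall. The expected mass is therefore that of the unmodified strand plus 38.02 Da, and the spectrum agrees with it.

Question 2. Does the gel step call for any correction?

It does not. A correction is needed when propargyl sits on N3 of adenosine, where it activates the base towards water. Ring opening and formyl loss then turn a crude +38 Da product into a purified +28 Da product. In this batch, the building block places the group on the ribose 2′ oxygen. The adenine ring is not alkylated, and this isomer is stable through gel purification, so ordinary addition gives the right answer.

Question 3. What should happen to the batch?

The technician should record the calculated and observed masses, assign the peak as singly propargylated RNA, and release it under the usual purity criteria. There is no reason to hunt for ring-opened products, and click labelling can proceed as planned.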